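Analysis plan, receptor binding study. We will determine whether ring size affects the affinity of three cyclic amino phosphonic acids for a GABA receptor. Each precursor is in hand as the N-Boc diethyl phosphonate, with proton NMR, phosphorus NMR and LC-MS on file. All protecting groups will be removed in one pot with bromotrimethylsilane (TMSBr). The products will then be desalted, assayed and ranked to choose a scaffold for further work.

The usual procedure uses TMSBr alone, but the ethyl bromide released can alkylate the unmasked amine, even at room temperature without base. Desalting is unlikely to remove that impurity, so we could end up ranking mixtures. Each reaction will therefore contain both 3-mercaptopropyl silica (three to four equivalents of thiol) and triethylamine (three to four equivalents) before TMSBr is added, to capture ethyl bromide on a filterable solid. Because the evidence covers one compound family, we will try small portions first and check the desalted products for N-ethylation by LC-MS and proton NMR.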